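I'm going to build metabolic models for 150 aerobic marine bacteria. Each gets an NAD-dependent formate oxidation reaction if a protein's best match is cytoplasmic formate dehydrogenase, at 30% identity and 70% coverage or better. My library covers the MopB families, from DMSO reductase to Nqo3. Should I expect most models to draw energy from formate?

Your rule turns a family resemblance directly into a reaction. Wherever a protein's cousins have kept its shape but shed its cofactor, that rule adds chemistry that isn't there, since a search scarcely notices one absent ligand.

Many of your bacteria will have complex I, whose Nqo3/NuoG subunit is just such a cousin. It can land in the formate dehydrogenase bin although Nqo3 is in your library. Plenty of models may use formate, but an unknown share could be doing so with an imaginary enzyme.

Require the metal-ligating cysteine or selenocysteine in each hit, however good its score, before adding the reaction. Align all candidates with known enzymes and NuoG, and let a solved structure identify the column, because iron-sulfur cysteines don't count. Withhold the reaction where all of a genome's hits clearly lack the ligand, and run the model both ways where its only candidate is ambiguous.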